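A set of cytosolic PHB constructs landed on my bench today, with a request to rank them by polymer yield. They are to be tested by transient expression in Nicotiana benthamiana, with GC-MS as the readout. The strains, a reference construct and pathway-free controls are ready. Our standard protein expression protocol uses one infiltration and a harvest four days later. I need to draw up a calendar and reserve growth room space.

That protocol is timed for protein, and I am measuring a polymer that accumulates much more slowly. Four days could leave me with nothing but blanks, however good the expression. I am tempted to finish before PHB harms the leaves, but I can simply log any injury. My calendar will read: infiltrate and mark on day 0, repeat on the same spots with fresh cultures on day 5, controls too, and harvest on day 13. Ranking waits until the reference is quantifiable and above background. Less time might do, but I would want pilot measurements first.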